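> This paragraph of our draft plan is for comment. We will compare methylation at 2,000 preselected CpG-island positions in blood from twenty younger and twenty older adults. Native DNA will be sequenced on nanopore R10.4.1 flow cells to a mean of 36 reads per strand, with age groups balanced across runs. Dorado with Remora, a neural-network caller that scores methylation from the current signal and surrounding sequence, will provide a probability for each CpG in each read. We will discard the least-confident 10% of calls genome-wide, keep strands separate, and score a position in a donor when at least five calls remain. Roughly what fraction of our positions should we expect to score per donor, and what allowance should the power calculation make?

Let's start with the easy arithmetic. Removing a tenth of 36 reads leaves about 32, and with Poisson sampling the chance of fewer than five is negligible. That suggests virtually every position will score. But we would see the same overall 90% retention if every position lost a tenth of its calls or if a tenth of positions lost them all. Nothing in the paragraph tells us where between those extremes we sit.

Could raw depth be the bigger problem? Native DNA avoids amplification bias against GC-rich islands, and even half the mean depth leaves ample room. A few targets may map badly, but ordinary coverage variation should cost little. Run quality should not favour either age group, since they are balanced.

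The filter is harder to dismiss. The caller's confidence depends on how clearly methylation changes the current in that particular sequence, and every read of a position on one strand shares that sequence. An awkward context could therefore fail read after read, in donor after donor. In islands, neighbouring CpGs also occupy the pore together and may blur one another's signals. The opposite strand presents a different context, but we are not pooling strands.

How far could this go? At 36 reads, a position must lose nearly 90% of its calls to fail. A 10% discard could do that to roughly 11% of typically covered positions at most, and the real figure should be well below that because many doubtful calls are scattered. Our islands could fare worse than the genome overall, although uniformly unmethylated stretches may be easy to call.

So I would expect roughly 95% to score per donor on a given strand. That number is a judgement, and I am surer that losses will recur at the same positions than of their size. Extra donors would not recover those positions. Let's calculate power for about 1,800 usable positions with nearly twenty donors per group, and update that allowance from the retained calls at our actual targets in the first run.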